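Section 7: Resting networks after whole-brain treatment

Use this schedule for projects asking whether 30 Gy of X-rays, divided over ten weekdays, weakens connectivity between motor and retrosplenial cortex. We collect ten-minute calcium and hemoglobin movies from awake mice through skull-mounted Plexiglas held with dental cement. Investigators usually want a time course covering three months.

Connectivity values come from correlating light signals collected through the implant. Irradiating that implant can impair its clarity, and noisier signals correlate less even when the brain is unchanged. Baselines predate this damage and shams never acquire it, so neither corrects it.

1. Randomly assign mice of one age to radiation or sham anesthesia. The unirradiated cohort replaces pretreatment imaging.
2. **Finish all ten 3 Gy fractions before fitting any window.** This keeps the optics unexposed and matters most.
3. Operate on both cohorts roughly 7–14 days later. This timing is unvalidated, so let scalp health and weight decide.
4. Allow healing and a week of restraint training to limit motion.
5. Record both cohorts about 28, 56, and 84 days after the final fraction, so that aging affects them equally.
6. Log raw fluorescence, reflectance, and vessel sharpness at constant settings to catch optical drift. Remove hemoglobin absorption effects before comparing cohorts.

The damage has not been quantified. Exceptions require showing that exposed and sham windows remain optically alike in live mice through the final session.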